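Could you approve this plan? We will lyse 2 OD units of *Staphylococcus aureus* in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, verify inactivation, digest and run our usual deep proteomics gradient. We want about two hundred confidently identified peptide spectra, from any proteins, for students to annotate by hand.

You are extracting from something hard to break open, which can leave much of the contents undetected. Coarsely ground kidney stones can give negative cultures, probably because microbes stay trapped in the fragments. In *S. aureus*, possibly because of its wall, TFA can give about a third of the peptides that bead-beating does, despite full killing and normal protein yield.

That matters when you need depth or mean to interpret an absence. You need any two hundred spectra, and even the reduced list should contain thousands of peptides. Go ahead with 50 µL of TFA, neutralise with 450 µL of 2 M Tris base, and digest as planned.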